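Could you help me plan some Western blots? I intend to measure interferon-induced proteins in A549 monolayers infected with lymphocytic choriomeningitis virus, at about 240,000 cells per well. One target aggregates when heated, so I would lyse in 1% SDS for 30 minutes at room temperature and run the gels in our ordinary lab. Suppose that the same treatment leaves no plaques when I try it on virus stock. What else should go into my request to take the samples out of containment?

A request based on that plaque test could declare infectious lysates safe. Hantavirus-infected monolayers can still contain live virus after 30 minutes in unheated 1% SDS, even when the detergent passes against free virus. Under the same conditions, the milder 0.5% NP-40 substitute leaves none detectable. This is known for hantaviruses in Vero E6 cells, so for your virus and cells it is a risk that needs a direct test.

1. Try 0.5% NP-40 substitute first. Remove the medium, add 100 µl per well and leave it for 30 minutes at room temperature. Check on uninfected cells that it extracts your targets.
2. Settle the complete buffer, including inhibitors, and use it on triplicate wells of your most heavily infected condition. Testing actual infected cells matters more than anything else here.
3. Prepare two controls: infected cells treated with PBS, and processed uninfected lysate spiked with a little virus. The first shows that you can recover virus, and the second shows whether leftover detergent suppresses growth.
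4. Dilute the detergent about 25,000-fold over two rounds of 100-kDa ultrafiltration, processing the controls likewise.
5. Culture the retained material on about 240,000 fresh susceptible cells for 7–9 days, then test the supernatant by immuno-plaque assay. That timing comes from hantavirus work, so confirm that it suits your virus.
6. Passage negative cultures further. Allow over two weeks overall.

Negatives count only if both controls grow virus. A single positive treated well rejects the protocol, and its plaque count cannot tell you the fraction killed, because survivors multiply. Since your target cannot tolerate heat, respond to a failure by changing reagent and retesting.

Keep the lysates in containment until this test passes and your biosafety officer approves those exact conditions.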